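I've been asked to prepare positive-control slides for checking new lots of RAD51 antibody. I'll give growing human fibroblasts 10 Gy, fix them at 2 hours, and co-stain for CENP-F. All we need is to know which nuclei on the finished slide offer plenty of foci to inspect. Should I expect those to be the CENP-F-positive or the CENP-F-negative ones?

I'll be reading phase some time after the damage, and cells that change phase meanwhile can take their lesions with them. Some CENP-F-negative nuclei will probably be daughters of cells irradiated in G2 or mitosis. That misleads anyone who takes their foci for a response begun in G1, and such a claim would need a parallel culture with division blocked throughout.

My question, though, concerns only what is on the finished slide. An inherited focus binds antibody like any other, and where it began cannot change which nuclei are best to inspect.

I expect the CENP-F-positive ones to be much richer in foci, since RAD51 works mainly in S and G2. I'll prepare ordinary irradiated and sham coverslips, and compare the lots on CENP-F-positive nuclei at identical exposure settings.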